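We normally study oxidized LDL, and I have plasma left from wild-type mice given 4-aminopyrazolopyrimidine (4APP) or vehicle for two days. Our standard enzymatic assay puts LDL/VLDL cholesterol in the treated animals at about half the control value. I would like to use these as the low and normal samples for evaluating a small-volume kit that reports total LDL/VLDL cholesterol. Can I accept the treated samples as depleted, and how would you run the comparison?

A hasty report calling these samples "low in oxidized LDL" could be wrong by about twofold. When 4APP halves LDL, oxidation per remaining particle can nearly double, leaving the oxidized total about where it began. Experiments on oxidized LDL therefore need it measured per volume of plasma.

Your kit, however, reports total LDL/VLDL cholesterol. You have already measured that very quantity with an established assay, and it fell. Accept the samples as low in cholesterol and run an ordinary method comparison.

1. Decide beforehand how much bias and imprecision you can tolerate, based on the smallest cholesterol difference your future experiments must detect.
2. Choose samples from individual mice across the available range. Note any hemolysis, and use aliquots with matching storage histories.
3. Make a low pool and a normal pool. Mix them at 3:1, 1:1 and 1:3 to provide intermediate concentrations for checking linearity.
4. Run the individual samples, pools and mixtures in duplicate by both methods on the same day. Include each method's blanks and calibrators, and follow its instructions for separating the LDL/VLDL fraction.
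5. Repeat both pools on several days. Calculate the coefficient of variation as 100 × standard deviation ÷ mean, paying particular attention to the low pool.
6. For each sample, plot the difference between methods against their average. Look for a constant offset or a bias that changes with concentration, since good correlation alone does not establish agreement.
7. Adopt the kit over the range in which it meets your limits, and label the leftover aliquots with their measured cholesterol concentrations.

Agreement at the low end deserves the most attention, because that is where future treated samples will lie. This comparison needs no oxidation measurements or additional mouse strains.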